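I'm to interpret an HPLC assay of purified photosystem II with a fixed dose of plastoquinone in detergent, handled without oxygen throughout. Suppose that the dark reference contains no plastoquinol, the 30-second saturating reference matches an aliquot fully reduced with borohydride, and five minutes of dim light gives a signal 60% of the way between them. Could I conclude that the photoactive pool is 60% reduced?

Air oxidation is the obvious worry, but oxygen is excluded throughout.

What catches my eye is a short calibration serving a long exposure. That goes wrong if the calibration leaves a reserve untouched which later becomes available. In Chlamydomonas cells, the brief reference reduces only about half the plastoquinone, and minutes of moderate light can reach two-thirds, probably through exchange with stores. There, the normalized figure is just an index that can top 100%.

Here, though, the reference would match complete chemical reduction. Every molecule would be reachable within 30 seconds, leaving no reserve, and this mixture can't synthesize more. The photoactive pool and the total would be the same thing. I'll normalize as usual and report it as 60% reduced.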